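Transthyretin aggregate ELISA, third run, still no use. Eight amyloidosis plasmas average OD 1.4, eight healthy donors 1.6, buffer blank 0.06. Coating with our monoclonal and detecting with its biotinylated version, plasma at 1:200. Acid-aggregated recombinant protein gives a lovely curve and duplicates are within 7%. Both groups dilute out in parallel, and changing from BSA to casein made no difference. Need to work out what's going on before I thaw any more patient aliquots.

My best bet is that I'm measuring native transthyretin. The tetramer has four copies of the epitope, so the same antibody can capture and detect it, and 1:200 plasma still contains about 1 µg/mL. Patients often have lower total transthyretin, which fits too. Heterophilic antibodies are unlikely across all sixteen people.

I can check without patient aliquots:

1. I'll titrate SEC-purified native tetramer from 2 µg/mL beside the aggregates. A plasma-sized signal near 1 µg/mL would explain the result.
2. On the same plate, I'll run healthy plasma on an isotype control coat. Signal there would call for a heterophile blocker.
3. If doubt remains, I'll fractionate healthy plasma by SEC and see whether signal follows the tetramer and its retinol-binding protein complex, around 55 to 100 kDa.

If it's tetramer, I need a capture antibody against an epitope exposed only by unfolding, keeping ours for detection. That pair may also see misfolded monomers. The fallback is assaying only the high molecular weight SEC fractions. Further dilution won't help, because it dilutes the aggregates equally.

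Before thawing more patient samples, I want native tetramer reading near blank and 80 to 120% recovery of aggregate spiked into healthy plasma. Recombinant aggregates can favour the wrong pair, though, so I'll then test candidates on at least ten patient and ten identically collected control plasmas. I want one that separates the groups with controls near blank, even if its signal is weaker.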